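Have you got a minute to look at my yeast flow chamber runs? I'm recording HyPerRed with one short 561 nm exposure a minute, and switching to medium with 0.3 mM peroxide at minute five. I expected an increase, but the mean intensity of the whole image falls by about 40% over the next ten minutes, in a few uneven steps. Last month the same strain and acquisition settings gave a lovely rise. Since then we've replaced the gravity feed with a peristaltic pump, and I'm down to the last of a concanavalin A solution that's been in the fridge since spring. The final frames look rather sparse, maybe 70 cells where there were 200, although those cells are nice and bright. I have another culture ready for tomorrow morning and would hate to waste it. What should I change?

Your cells are most likely washing off. Going from 200 to 70 lowers the whole-image mean even if each cell brightens, and uneven steps fit patches detaching. The old concanavalin A and the pump's pulsing could both contribute, so I'd change both.

Make fresh concanavalin A at 1 to 2 mg/mL, ideally with 1 mM each of calcium and manganese chloride in a phosphate-free solution. Coat clean glass for 20 to 30 minutes, rinse, and let the cells settle for 15 minutes without flow. Load them in synthetic medium, since they stick poorly in YPD.

Go back to gravity feed if you can. Otherwise, slow the pump, ramp it up gently and add a pulse damper. Prime both lines carefully, because a bubble at the switch can strip cells off. If you can't get fresh concanavalin A by morning, use gravity at the lowest practical flow.

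Before adding peroxide, run ten minutes with a switch between two plain media and count the cells. If nearly all stay, carry on. Keep some culture back in case you need to recoat.

Finally, measure background-subtracted intensity per cell. Try that on your existing movies, using only cells present throughout, and you may well find your rise is already there.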